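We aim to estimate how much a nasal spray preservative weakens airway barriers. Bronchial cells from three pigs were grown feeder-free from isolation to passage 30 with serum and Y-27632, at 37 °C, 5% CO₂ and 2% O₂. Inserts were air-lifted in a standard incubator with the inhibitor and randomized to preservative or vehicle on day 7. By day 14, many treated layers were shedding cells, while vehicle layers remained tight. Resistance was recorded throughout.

The analysis will be a conventional comparison against vehicle. Late-passage pig airway layers tend to collapse unprompted when their long expansion took place in ambient oxygen. Ours were expanded at 2% throughout, so that explanation does not apply, and the intact controls agree. Blank-subtracted readings will be multiplied by membrane area, and each insert's change from day 7 to day 14 will be calculated, including inserts that shed. The treated-minus-vehicle difference will be averaged across pigs and reported, with a 95% confidence interval, as the preservative's effect.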